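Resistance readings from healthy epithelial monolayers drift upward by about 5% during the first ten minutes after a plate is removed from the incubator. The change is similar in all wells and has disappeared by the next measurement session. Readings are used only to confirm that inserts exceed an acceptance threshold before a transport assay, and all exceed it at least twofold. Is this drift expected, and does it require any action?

Yes, the drift is expected, and it needs no corrective action. Resistance rises as the medium and monolayer cool from 37°C, because ions move more slowly at lower temperatures. Loss of CO2 also raises the pH of bicarbonate-buffered medium and may contribute a little. A small, reversible change shared by all wells fits this explanation, and 5% cannot alter your decision when every insert exceeds the threshold at least twofold.

You can accept the inserts and proceed with the transport assay. Ordinary consistency is enough:

- Read plates at roughly the same interval after removal, taking out one at a time.
- Subtract a cell-free insert measured in the same medium under the same conditions, then multiply by membrane area.
- Return plates to the incubator promptly so that the assay starts at the intended temperature.

Tighter control would only matter if an insert came within about 10% of the threshold, or if you began comparing small changes between treatments or before and after transport. In that case, measure on a 37°C warming plate, using the same buffer for each reading.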